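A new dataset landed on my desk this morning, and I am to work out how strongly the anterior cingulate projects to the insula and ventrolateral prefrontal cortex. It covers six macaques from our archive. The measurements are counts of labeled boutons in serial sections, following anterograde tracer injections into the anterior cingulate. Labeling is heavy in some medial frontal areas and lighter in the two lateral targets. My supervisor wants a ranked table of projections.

Data like these arise when neurons take up tracer and transport it along their own axons to the terminals, which are then stained and counted. Neighboring bundles have no say in where the label goes.

With human diffusion tractography, I would distrust weak lateral connections. There, an algorithm follows local orientation estimates, and dominant front-to-back tracts can pull it off course. Dividing those amplitudes by their standard deviation across subjects may recover the routes. My counts come from histology, with no orientation estimates involved, so I can read lighter labeling in the ordinary way, as a sparser projection from the injected site.

I'll confirm that each injection stayed within the cingulate cortex, outline the target areas by cytoarchitecture, and check that sections were sampled consistently. I'll scale counts by the sampling fractions and express each area as a share of that animal's total, because uptake differs between injections.

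Then I'll rank the areas and show all six animals individually, noting injection position wherever their rankings disagree.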